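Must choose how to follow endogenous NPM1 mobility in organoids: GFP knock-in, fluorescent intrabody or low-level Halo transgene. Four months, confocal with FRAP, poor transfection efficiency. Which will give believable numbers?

Go with the GFP knock-in. It preserves endogenous regulation, which matters because NPM1 concentration affects nucleolar dynamics, and NPM1 is bright enough for heterozygous tagging.

Electroporate Cas9 RNP and a monomeric GFP donor into dissociated cells, add ROCK inhibitor, and sort positives. Allow two to three months, including junction sequencing, a blot and a localization check. Compare two or three clones with fixed bleach size and depth, correcting for imaging bleaching and drift.

Make a weakly expressed lentiviral Halo line in parallel, and switch if you have no edited organoids by week eight. It gives sound comparisons if expression stays well below endogenous levels. Skip the intrabody, since its own binding and unbinding contribute to recovery. It might also alter NPM1 assembly, even from outside the oligomerization domain, so you would have to check that by size exclusion.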